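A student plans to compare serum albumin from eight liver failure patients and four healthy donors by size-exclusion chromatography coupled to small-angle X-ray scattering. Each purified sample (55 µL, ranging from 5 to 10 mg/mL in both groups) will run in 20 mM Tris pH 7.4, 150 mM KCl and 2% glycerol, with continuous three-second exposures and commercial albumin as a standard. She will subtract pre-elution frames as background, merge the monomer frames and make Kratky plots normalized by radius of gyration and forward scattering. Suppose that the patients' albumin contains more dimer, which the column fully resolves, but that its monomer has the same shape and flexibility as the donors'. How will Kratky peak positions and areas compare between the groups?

Dividing by forward scattering removes concentration, and scaling by radius of gyration removes size. With the dimer resolved, any difference must come from the monomer frames or their background.

Unequal subtraction is worth considering, since patients' extra dimer reduces their monomer signal and Kratky plots magnify high-angle errors. However, these loads give strong scattering around the peak, both groups span the same concentrations, and the column exchanges each sample into the buffer used as background. Noise will mainly roughen the tails. A false group difference would require a consistent offset, such as protein depositing on the capillary under the beam. Flow limits exposure, while Tris and glycerol scavenge radicals, so this is unlikely. A return to baseline after elution would confirm it.

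The additives should otherwise do little. KCl screens repulsion between albumin molecules, and both it and glycerol slightly reduce contrast, equally in both groups. Patients' albumin may retain more bilirubin, but one molecule adds under 1% to its mass, too little to move the peak appreciably.

You should therefore see essentially the same peak positions and areas in both groups, with maxima at roughly qRg 1.7–1.9 and heights of 1.1–1.2. Integrate over the same qRg range, excluding the noisy tail. The extra dimer will show in the chromatograms.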